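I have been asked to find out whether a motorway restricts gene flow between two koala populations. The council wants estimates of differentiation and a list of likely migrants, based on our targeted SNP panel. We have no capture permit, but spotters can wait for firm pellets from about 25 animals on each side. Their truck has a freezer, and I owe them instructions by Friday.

I must have the spotters shake each fresh pellet in lysis buffer on the spot, washing off its host cells. With PowerFecal Pro, that means 800 µL of CD1. They will remove the intact pellet and freeze the wash at −20°C, and I will extract that liquid within a month. If I froze pellets to shave later, I could lose roughly two thirds of the calls and discard the very migrants I need. The evidence is slim, so I will check missingness and duplicate agreement locally before full sampling.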